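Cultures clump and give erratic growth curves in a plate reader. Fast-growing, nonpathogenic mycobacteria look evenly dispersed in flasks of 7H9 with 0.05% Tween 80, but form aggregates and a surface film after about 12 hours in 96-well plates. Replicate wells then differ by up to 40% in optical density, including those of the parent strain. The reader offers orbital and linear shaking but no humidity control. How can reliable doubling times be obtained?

The likeliest cause is that the wells are poorly mixed while the Tween is gradually being used up. Mycobacteria hydrolyse Tween 80, and cells then collect at the surface. Replace it with 0.05% tyloxapol, which they do not readily degrade, and use 150 µL per well in untreated, flat-bottomed plates with continuous orbital shaking, as fast as possible without wetting the lid. If tyloxapol slows a strain, try 0.025%.

Small clumps in the inoculum can also seed aggregation. Grow precultures to mid-log phase in the same medium, let clumps settle for ten minutes or spin briefly at about 100 × g, and dilute the upper suspension to an OD600 of 0.01 to 0.02. Including an albumin supplement such as ADC often helps dispersion too.

Evaporation is the third candidate, especially if the outer wells are worst. Use only the inner 60 wells, fill the perimeter with water, and keep the lid on, taped at a few points so that air can still enter. If possible, set the top heater one or two degrees warmer to prevent condensation.

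One trial plate of the parent should separate these causes. Compare Tween with tyloxapol, each with untreated and declumped inocula, in six scattered wells per condition. Inspect the wells at 12 and 24 hours, and weigh the plate before and after to check water loss. If cells gather in the centre of the wells, repeat with linear shaking.

You may not need the late part of the curve at all. With a doubling time near three hours, the first 12 hours cover about four generations, so your existing data may be usable. Subtract the blank, fit ln(OD) against time for each well over two to three doublings above background and before clumping, and divide ln 2 by the slope. Use three independent cultures per strain, and check the parent against a flask curve. If slopes still vary by more than about 10%, use flasks sampled every 90 minutes, since those already stay dispersed.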